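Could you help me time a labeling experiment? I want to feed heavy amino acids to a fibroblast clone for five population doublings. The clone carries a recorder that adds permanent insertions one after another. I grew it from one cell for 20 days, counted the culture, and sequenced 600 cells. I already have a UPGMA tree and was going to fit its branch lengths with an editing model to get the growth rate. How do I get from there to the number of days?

With ordered, permanent edits, an ancestor can carry only the leading insertions that all its descendants share. Cells misplaced by UPGMA therefore make ancestors look unedited and old. That may explain why re-dating a locked clustering tree can more than double apparent growth, which would end your labeling less than halfway through.

Let topology and dates vary together in SciPhy, with a 20-day origin, tape-specific rates and unequal insertion probabilities. If a week or two of computing is too much, use order-aware UPGMA, multiply its branches by 20 over the root height, and fit a birth-death-sampling model to those fixed times. This shortcut ignores tree uncertainty and may fail with saturated tapes or changing editing rates.

Estimate the sampling fraction, since imposing 600 over your count can bias growth, and run that fixed value only for comparison. Take r as birth minus death. Check exp(20r) against your count and ln(2)/r against familiar fibroblast doubling times.

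Then label for 5 ln(2)/r days, carrying the interval through. Evidence on these biases is limited, so count a parallel flask.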